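In *Aeromonas media* WS shaken in LB broth at 30°C, homogentisate (HGA), the precursor of the dark pigment pyomelanin, disappears from the medium while the culture is still darkening. HGA peaks at about one day and is undetectable by two, yet colour deepens until day three. The likely explanation is that HGA oxidizes quickly and its products keep polymerizing.

Testing only a fully darkened culture for HGA can therefore wrongly exclude pyomelanin. Finding L-DOPA, another melanin precursor, does not settle the pathway, because unpigmented *Aeromonas* cultures can contain it too.

For WS under these conditions, sample at 24 h, about when colour first appears. Half a day earlier or later gives only a weak signal. The pigmented *A. salmonicida* strains AB98041 and KACC14791 show a similar pattern in LB at 22°C, with HGA detectable at 36 h. The pattern isn't established for other organisms or media, so check there before trusting a late negative.

To check, collect supernatant every 6 to 12 h from before colour appears until full darkness. Record its absorbance at 400 nm, then acidify and freeze it straight away. Analyse the first visibly coloured sample and the final one. First colour is the cue to try first, though it may not mark the peak in your culture. This is a workable method:

1. Remove cells at 16,000 × g for 10 min. Add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again, and store at −20°C.
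2. Thaw, dilute threefold in 10 mM acetic acid, and filter at 0.45 µm.
3. Inject 20 µL onto a C18 HPLC column (4.6 × 250 mm, 5 µm). Elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min, monitoring 290 nm.
4. Run an HGA standard and a sample spiked with HGA before preparation. Confirm peak identity by negative-ion mass spectrometry (m/z 167) if available.

If only the early sample contains HGA, sample early and use the stored series to locate the peak. If the final sample contains it, late sampling is enough for detection. If neither does, verify that you recovered the spike, then run the remaining samples.

Before assigning or excluding pyomelanin, test dependence on *hppD*, the gene for the HGA-forming enzyme, if your strain can be modified. In WS, deleting it eliminates both HGA and colour, and restoring it brings both back.

Late readings remain right for measuring final pigment or scoring mutants for colour, since neither requires catching free HGA. When you need the precursor itself, start collecting before the culture darkens.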